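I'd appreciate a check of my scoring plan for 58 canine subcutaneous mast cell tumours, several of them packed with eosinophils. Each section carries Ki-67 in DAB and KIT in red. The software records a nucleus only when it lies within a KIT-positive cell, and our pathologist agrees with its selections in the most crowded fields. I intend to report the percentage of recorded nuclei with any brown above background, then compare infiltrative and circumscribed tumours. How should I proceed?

Go ahead with that percentage. Eosinophils cause trouble when a program pools every nucleus in the section, because their faint, nonspecific DAB can pass for Ki-67 and push the score up. In that setting, the density of strongly stained nuclei serves as an imperfect way to favour tumour cells. Your KIT label already identifies mast cells directly, and the selection has been checked where it is hardest. Granulocytes and fibroblasts therefore stay out of both numerator and denominator.

1. Annotate the full tumour, avoiding ulcerated surface, skin appendages, large vessels and lymphoid clusters.
2. Confirm that staining is comparable between batches, and fix your threshold before looking at the groups.
3. Calculate 100 × cells positive for both markers / all KIT-positive cells. Include lightly labelled nuclei, since dropping them would lose real cycling mast cells.
4. Check a few fields against hand counts, watching for red signal being read as brown.
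5. Compare the two growth patterns using one value per dog, and give the difference with a confidence interval.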